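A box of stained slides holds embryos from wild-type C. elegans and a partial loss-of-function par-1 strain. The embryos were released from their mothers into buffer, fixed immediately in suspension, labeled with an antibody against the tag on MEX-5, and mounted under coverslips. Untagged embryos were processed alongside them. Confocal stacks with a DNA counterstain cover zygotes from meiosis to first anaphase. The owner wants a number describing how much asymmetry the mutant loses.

Begin with what sets the signal. Each image records where MEX-5 was when the embryo stopped developing, so handling can alter the biology only before that moment.

In live work, this is a reason for care. A weakly polarizing par-1 zygote flattened during polarity establishment may give a variable gradient. That observation comes from a single allele, but it justifies accepting only live embryos that have reached pronuclear migration when compression starts. These embryos, however, were fixed in suspension before they met a coverslip. None polarized under it, so no selection by mounting history is needed, and the standard calculation applies.

Within the linear range of staining and detection, intensity at position x is I(x) = k·c(x) + B. Here c is the protein concentration, k is that embryo's labeling and detection efficiency, and B is background. Subtracting B leaves a quantity proportional to concentration. Dividing one end by the other then removes k, provided staining is even within the embryo. The desired number is therefore R = (A − B)/(P − B), where A and P are anterior and posterior intensities. Obtain it as follows.

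1. Use the DNA stain to select one stage, such as pronuclear meeting, without viewing MEX-5. Gradients change through the cell cycle, so keep other stages separate.
2. Take the midplane of each intact embryo, checking that settings match and no pixels are saturated.
3. Orient the embryo using independent landmarks, such as the posterior meeting site of the pronuclei. Average across a broad band along its length, and express position as a fraction of that length.
4. Read A and P from the same fractional windows in every embryo.
5. Measure B in the stained untagged embryos and calculate each R.
6. Report the mean and spread for each strain, and their difference with a confidence interval.

Uniform protein gives R = 1, so the mutant's shift toward one measures its loss of asymmetry.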